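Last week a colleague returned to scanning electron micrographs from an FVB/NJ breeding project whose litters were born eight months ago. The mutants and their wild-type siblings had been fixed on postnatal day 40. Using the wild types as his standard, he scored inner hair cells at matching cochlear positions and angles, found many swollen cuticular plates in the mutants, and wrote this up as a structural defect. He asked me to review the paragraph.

A hasty review might wrongly dismiss this swelling as aging. That concern arises when FVB/NJ mice of about four months or older are judged against young controls, because normal plates can enlarge and form knobs by then. Such cases call for equally old controls and sections showing the plate's interior. Here, both groups were fixed at 40 days, when normal plates are regular, so his comparison stands. He should report affected cells divided by cells examined for each mouse, score bundles separately, and keep his conclusion that the mutant plates are abnormal.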